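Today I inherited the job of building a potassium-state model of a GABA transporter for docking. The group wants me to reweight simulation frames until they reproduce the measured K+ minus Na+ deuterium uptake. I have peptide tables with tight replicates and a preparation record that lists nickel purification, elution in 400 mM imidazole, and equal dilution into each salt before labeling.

These tables arise from backbone amides exchanging in whatever the tube contains, which here includes leftover imidazole. Equal amounts cancel only if both states respond equally. Otherwise, my fit would build imidazole's effect into the potassium model.

Unequal responses are known for the serotonin transporter, but I cannot assume them here. Before fitting, I will request buffer-exchanged protein labeled in each ion, with and without imidazole restored to its earlier levels at matched pH. A sodium-only control could miss the problem. I will fit only differences that remain without imidazole.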